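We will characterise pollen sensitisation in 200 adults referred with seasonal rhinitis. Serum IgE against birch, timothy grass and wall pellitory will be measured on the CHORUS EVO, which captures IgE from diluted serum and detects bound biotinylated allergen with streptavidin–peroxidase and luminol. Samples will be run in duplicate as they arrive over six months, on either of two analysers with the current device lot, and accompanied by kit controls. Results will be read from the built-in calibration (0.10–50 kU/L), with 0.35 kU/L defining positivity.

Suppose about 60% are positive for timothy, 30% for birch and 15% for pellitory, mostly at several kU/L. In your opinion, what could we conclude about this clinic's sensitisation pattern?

The natural reading is that timothy grass is the dominant sensitisation in this clinic, followed by birch and then wall pellitory. The figures correspond to about 120, 60 and 30 patients, with rough 95% confidence intervals of 53–67%, 24–37% and 11–21%, so the three are well separated.

Six months of testing on two analysers does raise the possibility that a serum's result depends on the lot, instrument or day. To alter the pattern, that variation would have to carry many patients across 0.35 kU/L. Most positives here are at several kU/L, roughly ten times the threshold, whereas routine automated immunoassays typically vary between runs by something like 10–20%. Even a twofold shift would leave a 3 kU/L serum clearly positive, and a failure large enough to turn it negative should be evident in the kit controls. Only the minority near the threshold could change category, which might move a prevalence by a few percentage points. That would not close gaps of 15 and 30 points, particularly as all three allergens are measured in the same patients over the same period.

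The straightforward conclusion therefore holds. Among adults referred to this clinic with seasonal rhinitis, IgE sensitisation to timothy is about twice as common as to birch and four times as common as to pellitory. The percentages sum to about 105%, so at least some patients are sensitised to more than one pollen.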